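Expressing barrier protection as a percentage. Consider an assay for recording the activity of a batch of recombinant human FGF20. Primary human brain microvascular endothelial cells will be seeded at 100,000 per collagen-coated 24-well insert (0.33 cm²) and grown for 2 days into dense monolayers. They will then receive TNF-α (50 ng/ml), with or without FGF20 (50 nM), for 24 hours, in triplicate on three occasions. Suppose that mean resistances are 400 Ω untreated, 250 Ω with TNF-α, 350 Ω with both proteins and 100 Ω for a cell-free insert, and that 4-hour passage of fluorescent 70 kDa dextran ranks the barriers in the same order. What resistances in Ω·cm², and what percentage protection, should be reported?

Blank subtraction and area scaling come from work on epithelial sheets. They assume a continuous layer whose resistance is in series with the filter and clearly distinguishable from it. Cultured brain endothelium is leakier than tight epithelium, so the blank could swamp the signal. Here, however, even the injured layer lies 150 Ω above it, against electrode variation of roughly 10 Ω, and a common blank cancels from the percentage.

TNF-α could also remove cells, or FGF20 increase their number, changing coverage instead of junction tightness. Seeding at about 300,000 cells/cm² gives a crowded layer with little room for proliferation, and TNF-α alone usually loosens endothelial junctions without extensive killing. Small gaps could affect both resistance and dextran passage, so a specifically junctional claim would need staining, but preventing such gaps would still count as barrier protection in a batch assay.

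Subtracting 100 Ω and multiplying by 0.33 cm² gives 99 Ω·cm² untreated, 49.5 Ω·cm² with TNF-α and 82.5 Ω·cm² with both proteins. Protection is (82.5 − 49.5)/(99 − 49.5), so the report should state that 50 nM FGF20 prevented 67% of the TNF-α-induced resistance loss at 24 hours, with dextran passage in qualitative agreement.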